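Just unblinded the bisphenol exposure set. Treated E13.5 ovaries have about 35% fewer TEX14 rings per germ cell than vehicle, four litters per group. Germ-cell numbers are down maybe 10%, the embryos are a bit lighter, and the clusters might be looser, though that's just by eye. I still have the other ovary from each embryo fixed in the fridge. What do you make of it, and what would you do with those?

It looks like a promising effect, but my first concern is developmental delay. The embryos are lighter, and at E13.5 TEX14 is still accumulating on existing bridges, so a lag could lower your count with no loss of connections. Germ cells are also finishing their divisions and starting meiosis, so delay could shift cell numbers too. The other main possibilities are a real failure to form or keep bridges, or a specific defect in TEX14 recruitment. The 10% cell loss is unlikely to explain it alone, though losing cells can break up cysts.

Before cutting anything, plot litter means, since your n is four per group, and check whether ring counts track embryo weight within each group. If treated embryos still fall below controls of similar weight, delay becomes less likely.

I'd use the remaining ovaries like this:

1. Move them to PBS with 0.02% azide if they're still in fixative, and have someone recode them. Test the panel on spare tissue first.
2. Cut 40 to 50 µm sections and share them between two panels, staining both groups together and matching anterior and posterior positions.
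3. Stain most for DDX4, TEX14 and RacGAP1, hosts permitting. Count RacGAP1 rings joining two germ cells with TEX14 hidden, then score each for TEX14, counting patches as positive. Fewer RacGAP1 rings per cell supports fewer bridges, whereas normal numbers with a smaller TEX14-positive fraction suggest slower maturation or recruitment. Expect some rings without TEX14 in controls too.
4. Stain the rest for a germ-cell marker with STRA8 or SYCP3, plus cleaved PARP if there's room. Less meiotic entry would fit delay, while extra death would suggest toxicity.
5. Put numbers on the looseness in the same stacks, using nearest-neighbor distance and the fraction of isolated germ cells. Touching cells aren't necessarily connected, so treat this as supporting evidence.

If both bridge markers fall while meiotic entry looks normal, you have a good case for an effect on cysts. If it stays ambiguous, collect E12.5, E13.5 and E14.5 next time, with more litters, limb staging and a lower dose that spares embryo weight. A delay should shift the TEX14 curve, whereas a bridge defect should lower the RacGAP1 counts.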